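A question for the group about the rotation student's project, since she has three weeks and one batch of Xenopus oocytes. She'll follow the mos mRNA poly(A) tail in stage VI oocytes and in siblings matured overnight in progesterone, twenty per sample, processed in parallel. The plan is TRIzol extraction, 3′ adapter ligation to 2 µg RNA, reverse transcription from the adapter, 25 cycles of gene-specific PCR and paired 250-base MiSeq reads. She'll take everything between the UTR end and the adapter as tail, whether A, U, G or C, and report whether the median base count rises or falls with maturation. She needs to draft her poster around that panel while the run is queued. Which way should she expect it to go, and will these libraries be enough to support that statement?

Many maternal mRNAs lose their tails during maturation, but mos carries cytoplasmic polyadenylation elements and is extended in response to progesterone, typically from a few tens of bases to around a hundred or more. Its later deadenylation follows fertilization or activation, so overnight incubation should not reverse the change in healthy eggs arrested at metaphase II.

The measurement counts every base before the adapter, so uridylation or guanylation would also register as growth. Those additions usually amount to a few residues, too few to imitate or mask a gain of dozens of adenosines. Ligation avoids the selection against short tails that oligo(dT) capture would impose, and fragments broken within the UTR lack the boundary needed to be scored. Two micrograms of RNA and 25 cycles should adequately sample this maternal transcript.

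The count also reflects what survives amplification and sequencing. PCR favours shorter products and slips in homopolymers, while base calling deteriorates through long A or T runs and can obscure the adapter boundary. This makes absolute lengths approximate and risks losing the longest tails, but it is unlikely to erase so large a shift between samples processed in parallel. With the usual primer placement near the UTR end, 250 bases should span typical tails, and a median is fairly insensitive to the extremes. A few oocytes failing to mature would likewise only dilute the rise.

She can draft the panel with high confidence that the median will rise, and these libraries should support that directional statement for this batch. Choosing healthy oocytes with a clear white maturation spot for the progesterone sample is a sensible safeguard.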